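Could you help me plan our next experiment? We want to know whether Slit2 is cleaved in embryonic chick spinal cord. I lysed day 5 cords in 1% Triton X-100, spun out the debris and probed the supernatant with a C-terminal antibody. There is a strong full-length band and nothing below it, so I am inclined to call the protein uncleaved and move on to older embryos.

Stay with day 5, because a missing band cannot measure cleavage when fragment recovery is untested. In fly embryos, Slit's C-terminal fragment can be clear near 80 kDa without collagenase, or scarce until collagenase reveals it near 40 kDa. Labs differ for unknown reasons, so check your own tissue. Inspect both regions and the predicted chick size, then probe for the N-terminal fragment, which would indicate cleavage. Next, blot medium from gently dissociated cords and a hot SDS extract of the insoluble pellet. Finally, compare cells with and without collagenase. A digestion-dependent band suggests matrix retention, provided the enzyme does not generate it from soluble Slit2.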